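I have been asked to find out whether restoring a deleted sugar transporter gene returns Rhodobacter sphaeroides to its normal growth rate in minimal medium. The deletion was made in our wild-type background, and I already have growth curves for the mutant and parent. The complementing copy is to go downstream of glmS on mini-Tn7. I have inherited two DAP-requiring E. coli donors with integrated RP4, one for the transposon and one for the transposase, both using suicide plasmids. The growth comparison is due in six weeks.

What catches my eye is that the whole comparison depends on getting Tn7 into Rhodobacter from just two donors. That mating can give no colonies, even with RP4 in both. I could spend weeks on blank plates and wrongly decide that the transporter is toxic.

I will therefore include a DAP-dependent strain carrying the helper pEVS104 from the start. It looks redundant, and its mechanism is unknown, but it improves recovery. Given the deadline, I will also begin introducing a pBBR1 plasmid that constitutively expresses tnsABCD. Transposase already present in the recipient helps substantially, probably because a suicide plasmid supplies it too briefly.

1. I will check the cargo promoter first. The E. coli lac promoter is reportedly inactive here, so a near-consensus σ70 promoter is safer.
2. I will wash the cultures, adjust them to OD600 3, and mix 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.
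3. I will pellet at 4,000 × g, spot on antibiotic-free DAP agar, and mate at 30°C. These are only starting conditions, so I will run several matings, both for four hours and overnight.
4. I will resuspend in 1 mL and plate dilutions and the concentrated remainder on selective Sistrom's medium without DAP. Counts without antibiotic will give me resistant CFU per total recipient CFU.
5. If recovery is poor, I will grow the tnsABCD recipient under plasmid selection and mate in the transposon. I will then grow integrants unselected for 24 hours and patch twenty for loss of the plasmid marker.
6. I will confirm junctions by PCR and measure transporter expression.

The insertion itself may slightly slow growth in minimal medium, which could resemble incomplete rescue. I will build empty-transposon versions of the mutant and parent alongside, and judge complementation against those, with the unmodified parent included too.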